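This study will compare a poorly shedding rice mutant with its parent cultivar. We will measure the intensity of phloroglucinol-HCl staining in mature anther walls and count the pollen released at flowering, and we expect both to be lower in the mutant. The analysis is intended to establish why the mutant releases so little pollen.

Phloroglucinol intensity mainly reflects coniferaldehyde residues and does not show whether an anther opens. Arabidopsis cand1-3 anthers barely stain but open normally, with mostly aborted pollen, which is reason to check in rice.

For at least three plants per genotype, we will examine toluidine blue sections spanning pollen maturation and the parent's time of opening, and Alexander-stain intact anthers. Green, collapsed grains will indicate abortion, persistent closure will indicate failed dehiscence, and both may occur together.

We will report weak staining as altered lignin content or composition, and assign the cause from opening and contents.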